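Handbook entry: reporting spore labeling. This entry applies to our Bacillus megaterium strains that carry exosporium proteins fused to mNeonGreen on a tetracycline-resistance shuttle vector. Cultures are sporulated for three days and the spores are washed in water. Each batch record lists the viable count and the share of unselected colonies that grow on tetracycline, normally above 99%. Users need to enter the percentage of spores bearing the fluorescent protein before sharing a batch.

Colonies grow on tetracycline because a viable spore kept the marker, but a spore glows only if its mother cell made the fusion and the protein matured, assembled and remained attached. Plasmid batches can therefore pass the resistance check while containing many dark spores.

1. Never enter retention as the labeling percentage, because it cannot predict that value.
2. When proportions matter, integrate a single copy at the amylase gene, keeping the native promoter and ribosome binding site. This sacrifices brightness but generally labels over 90% of spores.
3. Mark about 300 spores in brightfield before viewing fluorescence, so that unlit ones are included.
4. Score them against untagged spores to allow for background. Record p = positives/n and its standard error, sqrt(p(1 − p)/n), where n is the number marked.
5. For plasmid batches, compare the dark and drug-sensitive fractions. Marker loss cannot explain any excess of dark spores.
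6. Repeat with independent preparations of each construct. The evidence covers exosporium fusions in a single species and gives no figure for the plasmid shortfall.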